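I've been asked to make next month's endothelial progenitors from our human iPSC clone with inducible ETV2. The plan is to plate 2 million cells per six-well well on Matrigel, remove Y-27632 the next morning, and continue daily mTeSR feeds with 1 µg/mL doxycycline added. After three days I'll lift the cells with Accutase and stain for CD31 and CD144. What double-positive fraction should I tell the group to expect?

I would be asking the cells to change identity while feeding them a recipe designed to sustain their old one. Such a recipe probably isn't a bystander. It could oppose the switch or support cells that fail to make it, and either would leave a mixture.

For me, that recipe is mTeSR, and the known outcome is roughly 80%. If I took that as the clone's ceiling, I'd book a sort that we don't need. The insulin in mTeSR probably contributes, since adding insulin lowers purity, but survival of unconverted cells is only a guess. Nor can I reason that any differentiation medium would be better, because Advanced DMEM/F12 gives only about 30%.

ETV2-only induction works best in plain, insulin-free DMEM/F12. I'll keep mTeSR for the first 24 hours, make sure that the wells are almost confluent, and rinse it away. Then I'll give the same doxycycline dose in unsupplemented medium, fresh each day. I'll tell the group to expect over 95% at 72 hours, subject to confirming it in our clone, and fewer cells out than went in.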